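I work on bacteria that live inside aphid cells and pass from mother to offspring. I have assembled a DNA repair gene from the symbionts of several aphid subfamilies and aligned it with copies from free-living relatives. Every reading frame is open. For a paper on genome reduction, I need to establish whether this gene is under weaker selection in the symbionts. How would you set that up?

Divide the symbionts at their deepest well-supported splits, before seeing any results, and test each lineage by itself. Open reading frames are no reason to skip this, because constraint can fade before a gene breaks.

Use RELAX, whose parameter K falls below 1 under weakened selection and rises above 1 under strengthened selection. A single symbiont test set forces a common K on bacteria whose needs may differ. One lineage could then make the gene look significantly intensified even while another is losing constraint.

For each run, mark one lineage's tips and internal branches as test, name the same free-living branches as reference, and give the remaining symbionts no label. Keep every group larger than a few short branches, and adjust for the number of tests.

Run the combined set too, but quote it as your summary only if the lineages agree in direction. Where they differ, describe each and see whether removing the dominant lineage changes the combined fit. Cross-check with branch-model dN/dS, and leave the question open for any lineage that misses significance.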